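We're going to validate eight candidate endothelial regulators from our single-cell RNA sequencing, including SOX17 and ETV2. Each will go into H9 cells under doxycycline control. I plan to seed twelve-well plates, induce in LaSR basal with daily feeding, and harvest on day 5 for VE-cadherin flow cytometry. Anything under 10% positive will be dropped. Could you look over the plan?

Screening under one shared protocol seems fair, but it can discard effective factors. Replating on day 2 lifts SOX17 in H9 cells from a few percent VE-cadherin positive to nearly half. Plain DMEM/F12 roughly triples ETV2 conversion over LaSR basal, without replating.

Your other candidates may respond differently, so induce each in LaSR basal, mTeSR and plain DMEM/F12, with and without day 2 replating, beside uninduced controls. On day 5, count cells and score VE-cadherin, CD34 and CD31 separately. Postpone your cutoff, and rank each candidate by its best condition.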